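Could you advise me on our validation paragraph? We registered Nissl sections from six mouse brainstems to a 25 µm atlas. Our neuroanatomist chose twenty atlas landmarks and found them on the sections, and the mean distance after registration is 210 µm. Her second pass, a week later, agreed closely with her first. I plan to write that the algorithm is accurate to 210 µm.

That sentence would charge the algorithm for her mistakes, which can be several times its own. Her two passes could agree on the same wrong section.

Reslice the atlas obliquely, distort the slices with saved transforms, and register them with unchanged settings. Have her mark the unregistered slices blind, choosing sections herself. With true mapping G, estimated mapping T, atlas landmark a, true slice position s and her mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. Present your 210 µm alongside, labelled as combined.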